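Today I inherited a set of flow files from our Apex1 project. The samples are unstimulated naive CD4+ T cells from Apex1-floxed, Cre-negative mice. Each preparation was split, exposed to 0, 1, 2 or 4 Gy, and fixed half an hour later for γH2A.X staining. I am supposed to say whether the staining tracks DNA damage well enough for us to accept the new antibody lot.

Ordinarily I would equate brighter staining with more damage, although that fails in dividing Apex1 knockouts, which can be dimmer than the bright wild type despite extra abasic sites and apoptosis. Reports of that vary, so I would check it with direct lesion measurements.

These mice lack Cre, however, so Apex1 is intact, and the cells are resting. The ordinary reading applies. I will gate on live singlets, subtract each mouse's unirradiated median, and plot intensity against dose. A reproducible rise, well clear of background, will support accepting the lot.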